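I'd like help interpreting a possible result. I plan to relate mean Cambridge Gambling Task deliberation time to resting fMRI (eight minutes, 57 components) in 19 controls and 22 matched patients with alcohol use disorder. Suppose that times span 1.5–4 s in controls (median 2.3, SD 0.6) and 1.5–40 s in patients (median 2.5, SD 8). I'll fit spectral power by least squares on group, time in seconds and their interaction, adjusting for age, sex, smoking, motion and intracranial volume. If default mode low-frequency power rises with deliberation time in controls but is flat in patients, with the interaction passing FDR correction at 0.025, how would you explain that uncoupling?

Least squares weights each person's influence on a slope by their squared distance from the group's mean time. Your patients' squared deviations total about 1,340 (21 × 8²), and the 40 s patient contributes roughly 1,280, or 95%. That person essentially sets the patient slope. If their spectral power is ordinary, the line will be nearly flat even if the other 21 follow the control relationship exactly. This can produce a significant interaction, and FDR correction offers no protection against it.

I therefore wouldn't interpret this as uncoupling yet. Check that patient's trials for pauses or recording errors, plot the data, and refit without them and with ranked times. Seek a biological explanation only if the slopes still differ over the range both groups share.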